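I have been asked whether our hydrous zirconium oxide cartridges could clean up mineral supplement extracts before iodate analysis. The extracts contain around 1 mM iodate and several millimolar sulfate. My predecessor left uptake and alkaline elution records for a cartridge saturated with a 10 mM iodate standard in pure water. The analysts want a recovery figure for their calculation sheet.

Borrowing that standard's recovery would probably overcorrect our results upward. Concentrated pure iodate leaves an alkali-resistant residue that largely disappears with dilute, sulfate-bearing loading, so I cannot transfer it as either a percentage or an amount per gram. Sulfate may occupy the irreversible sites, though that is unproven. I'll load fresh cartridges with actual extract at its usual pH, calculate bound iodate as input minus output, rinse briefly, strip with 0.1 M NaOH, and divide released by bound. I expect lower capacity and nearly full release, but I'll report first use separately because it can return less.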